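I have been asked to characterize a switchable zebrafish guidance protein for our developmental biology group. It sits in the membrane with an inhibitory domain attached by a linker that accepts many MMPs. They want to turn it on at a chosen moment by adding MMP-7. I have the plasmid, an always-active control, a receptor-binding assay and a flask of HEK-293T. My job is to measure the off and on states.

The natural first move is to use that flask and add marimastat to be safe. But HEK-293T has MMP-2, -11, -15, -16 and -17 of its own, and the protein's fish origin won't protect the linker. It could be almost entirely on before I add anything. The drug would probably leave some activity, while knocking out all five genes can give a true off state.

First I need to separate cutting from poor inhibition. I'll make a same-length linker for 3C protease, which these cells lack. If both constructs are active untreated, I'll fix the inhibitory domain. If only the MMP one is, I'll suspect the cells. If background is acceptable, I can skip editing.

Otherwise I'll request a five-gene knockout or set aside several weeks, perhaps longer, to make one. That means electroporating Cas9 with three guides per gene, sorting single cells and sequencing every target in every candidate. My clone must produce the active control at parental levels, and any cells used for readout need the deletions too. Moving to a fish line would mean profiling its whole MMP family by RT-qPCR to choose targets.

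I'll transfect near 70% confluence, move to Opti-MEM at 24 hours and harvest at 48. For interim data, I can titrate marimastat from transfection, settle on the lowest nontoxic dose on the background plateau, and rinse it out immediately before a short digest. I'll treat those samples as partly masked. I have no grounds to expect more from GM6001.

With signals adjusted for expression, my leak is (undigested − mock)/(active control − mock). I want it level with the 3C construct, and I want MMP-7 to restore about full binding. I'll also tag the inhibitory domain and blot for a smaller, tagless protein before digestion.

The evidence is narrow, the responsible MMP is unknown, and other labs have had mixed outcomes, so I'll trust the switch only after these checks.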